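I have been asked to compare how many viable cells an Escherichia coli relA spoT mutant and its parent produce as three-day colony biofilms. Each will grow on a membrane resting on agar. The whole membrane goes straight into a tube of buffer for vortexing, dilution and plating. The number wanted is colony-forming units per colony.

A hasty count would come out low if I left clumps undispersed, so I will vortex thoroughly. Does attachment matter too? It does in three-day flow cells, where mutants lacking (p)ppGpp leave residual aggregates of uncertain attachment. There I would watch for drift and image both strains around an identical flush. Here the entire colony is the thing being measured, and all of it enters the tube. Loose and firmly held cells belong in the total equally. I will plate the suspensions as usual and report colony-forming units per colony.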